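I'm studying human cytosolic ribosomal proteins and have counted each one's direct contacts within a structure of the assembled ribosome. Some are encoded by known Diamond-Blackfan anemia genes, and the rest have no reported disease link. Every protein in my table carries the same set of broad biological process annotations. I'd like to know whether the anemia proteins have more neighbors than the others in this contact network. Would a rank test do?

Yes, a rank comparison suits this question. Extra care is needed when disease genes are compared with a background that performs different jobs. Against the whole proteome, for example, ribosomal disease proteins could look unusually connected simply because they belong to a large complex. You would then need control sets assembled to reproduce their functional composition.

Here, both groups belong to the same complex and carry identical broad annotations. Any control set drawn from your table already has the right composition, so exchanging its members to improve the match would accomplish nothing.

Apply one contact definition to every protein and plot the individual degrees in both groups. Run a two-sided Mann-Whitney test, obtaining the p-value by permuting disease labels across the fixed network, which accommodates tied counts. Report the medians, interquartile ranges and group sizes. With so few proteins, a nonsignificant result will leave modest differences unresolved. Describe any difference as an association within the ribosome, since the comparison cannot establish that having more contacts causes anemia.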